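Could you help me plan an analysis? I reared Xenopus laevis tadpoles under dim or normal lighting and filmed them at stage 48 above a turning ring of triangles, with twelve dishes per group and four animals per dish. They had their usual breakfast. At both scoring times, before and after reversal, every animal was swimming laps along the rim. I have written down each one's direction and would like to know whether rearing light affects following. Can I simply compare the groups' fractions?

Yes, you can. These fractions mislead when satiated tadpoles sit still and get counted as failing to see, which is why food is normally withheld for about 24 hours beforehand. All your animals were swimming laps at both readings, however, so each supplied a direction and inactivity cost you nothing. There is no reason to repeat the session with a fast.

For each dish, calculate the fraction moving with the pattern in each rotation and average the two. Then compare the lighting groups, using dishes as replicates, and report the difference with its confidence interval.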